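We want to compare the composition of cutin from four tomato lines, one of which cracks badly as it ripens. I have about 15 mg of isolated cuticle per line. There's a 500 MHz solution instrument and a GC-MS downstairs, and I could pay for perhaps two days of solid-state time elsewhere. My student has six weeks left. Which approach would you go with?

I would use GC-MS after depolymerisation. It gives monomer composition directly, needs only a few milligrams and fits into six weeks.

1. In week one, practise on spare tomato cuticle and run a reagent blank. Dewax your samples with chloroform and methanol if needed, then dry them.

2. In weeks two and three, weigh three 2 to 3 mg portions per line and add an internal standard such as methyl heptadecanoate. Treat with sodium methoxide in dry methanol containing methyl acetate at 60 °C for two hours. Acidify, extract into dichloromethane, wash with saline and dry thoroughly, since water spoils derivatisation. Silylate with BSTFA and pyridine at 70 °C for 30 to 60 minutes, then inject.

3. Keep the remaining weeks for analysis, repeats and writing. Report amounts per area as well as per mass, so measure the pieces before processing. Portions of one pool are only technical replicates.

Solid-state carbon-13 NMR becomes worthwhile if the monomer profiles match, because cracking may reflect polysaccharide content or chain mobility. It is nondestructive, but your leftovers may be too small, so ask the facility now. The 500 is useful for checking soluble products, though intact cutin will not dissolve. I would also measure cuticle thickness by microscopy, a cheap check on another plausible contributor to cracking.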